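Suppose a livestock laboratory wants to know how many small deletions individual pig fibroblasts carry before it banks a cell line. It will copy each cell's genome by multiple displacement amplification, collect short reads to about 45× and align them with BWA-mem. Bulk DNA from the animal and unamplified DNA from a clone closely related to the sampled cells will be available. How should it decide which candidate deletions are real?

These data arise by copying just two sets of chromosomes many times over, which also creates chimeric molecules that resemble deletions. A real heterozygous deletion belongs to one chromosome, so it should travel with one allele of a neighboring heterozygous SNP.

**1. Why not insist that every read fit that pattern?**

Real deletions sometimes come with a reference-looking read on their own haplotype. In similarly prepared human neurons, the strict rule, which serves well for base substitutions, sacrifices roughly three in ten known, phaseable germline deletions. Forgiving one such read, while still forbidding deletion reads on the other haplotype, rescues about half of those but lets more artifacts through. How accurate it is to forgive two remains unsettled.

**2. How are the extra artifacts held down?**

Discard a candidate when inverted reads exceed 40% of its phaseable support, or when germline heterozygous SNPs within it average above 10% minor-allele reads. Next, separately for each cell and each supporting read count k of two or more, compute r(k), the number of candidates divided by the number of phaseable positions with that coverage. Fit r(k) = c + a·exp(−bk), where c represents true deletions and the decaying term represents errors. Use the smallest support threshold at which errors make up an estimated share below 10%. Exclude cells without decay or convergence. Fitting is practical, although a fixed threshold might do equally well.

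**3. What should the laboratory check before trusting its calls?**

It should confirm calls by amplicon sequencing and against the clone, since resequencing amplified material cannot rule out early chimeras. It also can't assume that pig fibroblasts behave like human neurons, or acquired deletions like inherited ones. Before the full run, it should count how many phaseable deletions known from bulk DNA are recovered in a few cells under each rule. If strictness costs little, it should stay strict. If forgiving one read brings a substantial gain, it should do so and apply the controls to every cell.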